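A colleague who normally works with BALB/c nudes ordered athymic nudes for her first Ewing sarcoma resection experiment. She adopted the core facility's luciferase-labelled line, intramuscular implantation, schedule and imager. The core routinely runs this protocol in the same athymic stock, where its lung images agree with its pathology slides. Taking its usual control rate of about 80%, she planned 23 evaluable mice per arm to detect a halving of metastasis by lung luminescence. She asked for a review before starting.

Luminescence counts only those mice whose deposits are big enough to detect, so a positive rate belongs to a particular host and protocol. Trouble arises when that rate is carried into an untested strain. Lesions may be much smaller there, leaving lungs dark although metastasis remains common, and histology must then supply both the endpoint and the planning rate. Experience of this is mixed among laboratories, so check any untested pairing of line and host against sections.

Here the strain is new only to the investigator. Her control rate comes from the very stock she ordered, with the same cells, timing and instrument, and the core has already established agreement with pathology in those animals. No assumption about sensitivity is being transferred between hosts.

Her plan can proceed with luminescence as its endpoint. For 80% versus 40%, 23 evaluable animals per arm gives approximately 80% power at two-sided 5% significance. She should allow for attrition, randomize treatment, and have coded lungs read at the core's established cutoff.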